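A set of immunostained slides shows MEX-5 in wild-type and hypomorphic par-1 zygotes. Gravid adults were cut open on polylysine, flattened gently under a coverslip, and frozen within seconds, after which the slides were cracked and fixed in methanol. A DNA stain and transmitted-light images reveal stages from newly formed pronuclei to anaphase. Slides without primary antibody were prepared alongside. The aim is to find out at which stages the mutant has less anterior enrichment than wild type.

Each stained embryo records where its protein was at the moment of freezing. Within the linear range of staining and detection, intensity at position x is approximately

I(x) = k × c(x) + B,

where c is MEX-5 concentration, k is that embryo's staining and detection efficiency, and B is background.

Could the preparation have changed c(x)? That is a concern when a weak polarity mutant goes on establishing its axis under a coverslip, which can make the resulting gradient variable. Live compressed mounts are therefore best restricted to zygotes that had already reached pronuclear migration. Here, freezing followed flattening within seconds, whereas the gradient develops over minutes. These embryos did essentially none of their developing under pressure, so the young ones are as usable as the old ones.

The standard calculation follows directly. The anterior mean is A = k × c(anterior) + B, and the posterior mean is P = k × c(posterior) + B. Subtracting background and dividing removes k:

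R = (A − B)/(P − B) = c(anterior)/c(posterior).

1. Assign every intact zygote a stage from its DNA and pronuclear positions, without looking at the MEX-5 channel.
2. Image its midplane with constant settings and no saturated pixels.
3. Orient it using the polar bodies, which usually mark the anterior, and the paternal pronucleus where identifiable.
4. Average the signal across a wide band from pole to pole, and express distance as a fraction of length.
5. Read A and P from the same fractional windows in every embryo. Obtain B from embryos stained without primary antibody, and calculate R.
6. Compare genotypes within each stage, giving confidence intervals. Pooling stages would mix gradients that are forming with gradients that may be fading.

Expect values near one in the youngest embryos of both strains. Stages at which mutant R falls reliably below wild-type R are those with reduced enrichment.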